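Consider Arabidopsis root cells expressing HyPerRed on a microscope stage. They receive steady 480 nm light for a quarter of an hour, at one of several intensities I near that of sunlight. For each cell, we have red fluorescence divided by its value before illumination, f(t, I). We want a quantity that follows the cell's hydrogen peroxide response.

Sustained blue light bleaches the reporter while stimulating the root. Write f = B × S, where B is the unbleached fraction and S is brightening by peroxide.

S cannot exceed about 2, but B keeps shrinking, faster at higher I. Their product can therefore stay near 1 briefly, then fall fastest under the strongest light while S rises. Yeast suggests about two flat minutes, which needs checking in roots.

For identically illuminated, peroxide-insensitive C199S, S = 1, so its trace measures B. Assuming equal bleaching, S = f_sensor(t, I)/mean[f_C199S(t, I)]. The sensor's smaller decline thus yields the response.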